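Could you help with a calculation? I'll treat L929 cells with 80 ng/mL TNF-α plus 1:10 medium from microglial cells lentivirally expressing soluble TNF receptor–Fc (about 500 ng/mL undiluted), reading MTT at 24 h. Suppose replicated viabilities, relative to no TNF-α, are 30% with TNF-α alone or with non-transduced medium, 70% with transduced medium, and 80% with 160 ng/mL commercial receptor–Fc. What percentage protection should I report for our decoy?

MTT reduction tracks metabolically active cells, so protection is the fraction of the signal lost to TNF-α that your treatment restores. Conditioned medium could affect survival by itself, but your non-transduced medium gives the same 30% as TNF-α alone, making that a sound baseline.

Protection = (70 − 30) / (100 − 30) × 100 = 57%.

Report about 57% protection against 80 ng/mL TNF-α at 24 h, using 1:10 medium (roughly 50 ng/mL decoy). The commercial receptor–Fc gives (80 − 30) / 70, or about 71%, at 160 ng/mL. State the concentration beside each figure, since the doses differ, and calculate protection within each replicate to obtain the mean and spread.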